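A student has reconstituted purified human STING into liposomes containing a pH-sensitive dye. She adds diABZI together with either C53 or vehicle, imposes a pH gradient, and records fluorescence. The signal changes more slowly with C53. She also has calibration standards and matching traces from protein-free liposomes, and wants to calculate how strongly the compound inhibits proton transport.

Fluorescence changes as protons cross the membrane, so with matched buffering, the initial calibrated pH slope reflects STING flux plus background leak. Subtracting the corresponding protein-free slope leaves STING's contribution. In cells, simultaneous C53 can trap STING before the Golgi while sparing TBK1 activation, which calls for delayed addition; reports vary, so cell users should check by imaging. Here, purified STING already sits in the assayed membrane and has no journey to interrupt. Co-addition is therefore appropriate, and fractional inhibition equals 1 − (corrected C53 slope ÷ corrected vehicle slope).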